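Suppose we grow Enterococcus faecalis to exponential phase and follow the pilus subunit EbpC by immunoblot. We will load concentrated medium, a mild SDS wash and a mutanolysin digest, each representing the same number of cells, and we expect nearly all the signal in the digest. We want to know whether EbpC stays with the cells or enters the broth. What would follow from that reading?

Start with what produces each band. Centrifugation separates free protein from protein carried by cells. Washes and digests both come from the pellet, so their signals count as cell-associated. Assuming comparable recovery, equal cell equivalents then make the two pools comparable.

Trouble arises when a digest band is taken to establish covalent anchoring, because EbpC can resist washing and emerge on digestion even without any sortase. Our question concerns only location, and no step above depends on the attachment. Fractionate as planned, and read the expected pattern as EbpC staying with the cells.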